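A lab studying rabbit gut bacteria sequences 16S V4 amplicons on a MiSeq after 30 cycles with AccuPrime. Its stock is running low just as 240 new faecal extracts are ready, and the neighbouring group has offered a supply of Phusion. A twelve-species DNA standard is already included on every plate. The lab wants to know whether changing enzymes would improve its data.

The usual approach is to pick the higher fidelity, but that counts only misincorporated bases. Mixed templates also yield chimeras, when an incomplete copy of one gene primes on another.

Consider what survives processing. Remaining base errors equal raw errors times the fraction denoising leaves, roughly a tenth. Remaining chimeras equal those formed times the fraction the caller misses, which is substantial. Halving raw errors therefore buys little if chimeras rise severalfold, as they can when Phusion replaces AccuPrime. That expectation rests on limited evidence and may depend on buffer and cycling, so measure each term locally.

Amplify the standard and some rabbit extracts with both enzymes at 30 cycles and below. Enumerate the standard's possible two-parent chimeras. For each read, let R be its mismatches to the closest reference and C its mismatches to the closest chimera. Then:

Chimera percentage = 100 × (reads with R − C ≥ 3) / total reads.

Use the other reads for base errors, and the flagged ones to score your caller. Prefer the condition forming the fewest chimeras with acceptable denoised errors and yield.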